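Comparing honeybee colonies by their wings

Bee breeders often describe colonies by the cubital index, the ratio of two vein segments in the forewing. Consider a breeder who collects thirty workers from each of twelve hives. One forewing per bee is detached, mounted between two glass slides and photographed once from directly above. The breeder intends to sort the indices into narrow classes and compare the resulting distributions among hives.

One photograph per wing is sufficient for this task. Mark the three vein junctions that define the two segments, measure the two distances, and divide the longer by the shorter. Segments of 120 and 50 pixels, for example, give an index of 2.4. Assign each wing to its class, then plot a histogram and report the mean and spread for each hive.

Single images become unreliable when a structure is free to tilt, as a wing is on a living bee. Each segment then appears at its true length multiplied by the cosine of its angle out of the image plane. If one segment shrinks more than the other, the ratio can cross a class boundary although the picture looks satisfactory. Such work calls for comparing many frames to find the most perpendicular view, or for using coarser classes.

Here the slides hold both segments flat and square to the camera. Further frames would repeat the same geometry, so the breeder can keep the narrow classes and interpret the indices as measured.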